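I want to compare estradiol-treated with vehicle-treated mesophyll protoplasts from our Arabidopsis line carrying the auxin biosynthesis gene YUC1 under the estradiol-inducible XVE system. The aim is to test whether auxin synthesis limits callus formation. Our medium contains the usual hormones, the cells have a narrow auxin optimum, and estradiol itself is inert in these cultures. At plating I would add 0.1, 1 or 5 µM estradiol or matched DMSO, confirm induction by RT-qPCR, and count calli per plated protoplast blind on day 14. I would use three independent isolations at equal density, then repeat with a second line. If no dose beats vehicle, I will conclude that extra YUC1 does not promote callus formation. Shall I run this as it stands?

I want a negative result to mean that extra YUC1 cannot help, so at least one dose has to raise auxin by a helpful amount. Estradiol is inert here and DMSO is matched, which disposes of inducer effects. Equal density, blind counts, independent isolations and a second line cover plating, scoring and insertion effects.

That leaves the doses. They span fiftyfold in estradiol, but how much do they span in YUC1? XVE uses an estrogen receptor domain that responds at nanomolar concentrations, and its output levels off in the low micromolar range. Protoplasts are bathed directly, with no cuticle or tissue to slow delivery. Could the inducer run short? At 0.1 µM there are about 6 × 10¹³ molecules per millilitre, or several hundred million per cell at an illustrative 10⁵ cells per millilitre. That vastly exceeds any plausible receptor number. So inducer is plentiful, but that doesn't tell me where the YUC1 range begins. Its bottom is whatever the construct makes in DMSO alone, which need not be zero. YUC1 catalyses a normally rate-limiting step, and these cells have a narrow auxin optimum, so even slight background expression might deliver all the benefit available. Every estradiol dose, however small, would then tie with vehicle or lose to it, despite extra YUC1 promoting callus.

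No calculation from receptor numbers will tell me whether the background is that large. There is a small amount of experimental evidence, though, that an uninduced XVE-YUC1 line can outperform wild type in callus formation. The amount of leakage depends on the line, and neither of mine can serve as a transgene-free reference for the other.

I would therefore revise the plan by preparing wild-type protoplasts alongside each isolation and putting them through the same vehicle and estradiol treatments. The deciding comparison would be calli per plated protoplast in each line against wild type, treatment by treatment, starting with no estradiol. Running wild-type RNA in the planned RT-qPCR would show whether the vehicle cultures already have elevated YUC1. Failure to beat vehicle would, by itself, mean only that further induction does not help.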